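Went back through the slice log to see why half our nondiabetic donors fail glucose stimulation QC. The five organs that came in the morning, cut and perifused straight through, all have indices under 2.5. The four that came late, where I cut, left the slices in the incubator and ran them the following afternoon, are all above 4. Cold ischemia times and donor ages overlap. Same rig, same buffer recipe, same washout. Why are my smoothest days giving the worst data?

Most likely your smooth days skip the recovery period. Cutting temporarily blunts the glucose response of human slices, probably through tissue stress, and routine washout doesn't appear to restore it. Your late organs get most of a day's rest by accident.

1. Insufficient recovery fits best. Check the raw traces: a high, still falling baseline in the five failures would suggest leakage from damaged cells, though stressed slices may also just have a low peak.
2. The incubator medium could be helping independently of time, since it supplies nutrients and possibly trypsin inhibitor that fresh slices go without. I wouldn't count on a couple of hours in it being enough, though.
3. Arrival time could be tracking something else, such as the procurement team, the operator or how long the rig has warmed up. Look here if resting doesn't help.

To settle it, split consecutive slices from the next morning organ. Run some immediately, some after two hours in culture medium and the rest the following afternoon. Compare absolute basal and stimulated secretion, normalized to insulin content, and finish with KCl to confirm that they can secrete. If rest rescues the same donor, you have your answer.

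Meanwhile, I'd rest everything for about 24 hours after cutting under your current conditions, keeping the medium shallow so oxygen reaches the tissue. The best interval isn't established, so keep it consistent. Don't label those five donors as poor responders or pool them with the other four, because their indices probably reflect handling.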